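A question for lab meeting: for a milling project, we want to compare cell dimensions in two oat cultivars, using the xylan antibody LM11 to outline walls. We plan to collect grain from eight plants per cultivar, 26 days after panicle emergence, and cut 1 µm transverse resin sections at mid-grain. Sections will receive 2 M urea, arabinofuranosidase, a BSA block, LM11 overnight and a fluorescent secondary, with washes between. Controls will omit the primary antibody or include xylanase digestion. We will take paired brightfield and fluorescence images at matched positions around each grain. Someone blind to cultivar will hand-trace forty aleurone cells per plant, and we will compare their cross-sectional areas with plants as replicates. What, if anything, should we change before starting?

The measurement here is the area inside an outline, so LM11 only has to show where the walls are. A difference in brightness between cultivars matters little unless it changes which cells get traced.

I start with the grain on the plant. Oat spikelets flower from the top of the panicle downwards, and primary and secondary grains differ in size, so careless picking could mix ages and grain types. At 26 days the aleurone should be recognisable, although the result will describe developing grain at that date.

Fixation and embedding may shrink the tissue, but both cultivars get the same treatment, and thick aleurone walls should hold their shape. A 1 µm slice will miss the widest part of many cells. That is acceptable for comparing cross-sectional areas in a consistent plane, provided nobody reads them as volumes.

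On the slide, urea could extract some protein or loosely held polysaccharide, but the resin should preserve the geometry. Arabinofuranosidase removes side chains and leaves the xylan backbone that LM11 recognises. Stripped xylan tends to become less soluble, so I expect the target to stay through the washes. Stray secondary antibody and wall autofluorescence will show in the control without primary, while xylanase tests whether the signal depends on xylan.

At the microscope, a faint shared wall could turn two cells into one large profile. Aleurone walls are rich in arabinoxylan, however, and the paired brightfield image should reveal a missed boundary. Matched positions handle variation around the grain, and blinding protects the tracing. The forty areas then become one value per plant, giving eight true replicates per cultivar, enough for a large difference though perhaps not a subtle one.

I would go ahead with the protocol as written, taking care only to pick primary grains from the same panicle position on every plant. I am fairly confident it will give a fair comparison of aleurone cell areas.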